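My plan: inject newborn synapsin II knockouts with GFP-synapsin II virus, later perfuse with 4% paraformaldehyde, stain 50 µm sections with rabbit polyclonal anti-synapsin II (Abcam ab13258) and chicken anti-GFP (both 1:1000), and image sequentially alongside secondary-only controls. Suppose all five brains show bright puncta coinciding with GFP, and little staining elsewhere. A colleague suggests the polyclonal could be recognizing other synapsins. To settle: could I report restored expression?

Cross-reaction is a reasonable concern because synapsins share conserved domains, and the knockouts retain synapsins I and III. Secondary-only controls cannot test it. However, synapsin I is abundant at terminals throughout the brain, so recognition strong enough to produce bright puncta would also label untransduced tissue. The weak staining outside GFP-positive structures provides an internal knockout control. For cross-reaction to explain the pattern, other synapsins would have to accumulate enormously and only in transduced terminals, which is far less likely than detection of the encoded protein.

Coincidence could also arise from GFP signal leaking into the synapsin channel or from the anti-rabbit secondary binding chicken antibody. Sequential imaging with suitable filters makes the former minor, and ordinary cross-adsorbed secondaries make the latter unlikely, especially at this brightness.

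Restored synapsin II expression can therefore be reported in the transduced regions of all five brains, as punctate immunoreactivity coinciding with GFP. Showing adjacent GFP-negative tissue answers the colleague directly. Claims of wild-type abundance or functional rescue would require their own measurements.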